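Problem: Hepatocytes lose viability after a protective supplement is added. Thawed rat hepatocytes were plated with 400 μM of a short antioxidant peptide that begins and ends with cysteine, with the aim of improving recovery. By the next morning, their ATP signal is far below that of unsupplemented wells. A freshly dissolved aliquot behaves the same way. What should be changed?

Check the synthesis certificate for H- and -OH, which mark free ends, the usual supplier default. Peptides with terminal cysteines can protect when capped yet be toxic uncapped, however fresh the solution. Compare the ends with your source method, and replace uncapped material with the N-acetylated, C-amidated form (Ac- and -NH2). This toxicity is poorly documented, so confirm it by testing each form alone at 10–600 μM under your plating conditions. Keep only doses where 100 × (treated − blank)/(untreated − blank) is roughly 90 or higher.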